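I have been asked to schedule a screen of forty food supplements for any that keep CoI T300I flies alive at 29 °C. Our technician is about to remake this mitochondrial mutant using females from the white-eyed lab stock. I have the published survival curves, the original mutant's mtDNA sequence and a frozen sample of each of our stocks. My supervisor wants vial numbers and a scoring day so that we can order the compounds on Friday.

Scoring on day six is tempting, since untreated mutants should be dead by then. But that assumes our remake will die at all. T300I kills at 29 °C when CoIII, another mitochondrial gene, encodes leucine 109. Proline there rescues it, and proline is what most surveyed stocks carry, including the w1118 tested. With our planned mothers, I would probably be feeding supplements to healthy flies. Their vigor tells me nothing, because leucine is also harmless without T300I.

So the donor comes before the order.

1. I will sequence the mtDNA coding region of our stocks, drivers included, and align it with the original mutant's.
2. I will pick the closest match with homoplasmic leucine 109, or request the original maternal lineage.
3. The technician will use those females throughout and bring transgenes in through males, since fathers cannot supply the variant later.
4. We will confirm homoplasmy at both sites, then backcross mutants and donor controls to one nuclear background.

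A small untreated pilot at 29 °C will then set the scoring day and vial numbers. Until the sequences match, I cannot borrow the published curves for planning.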